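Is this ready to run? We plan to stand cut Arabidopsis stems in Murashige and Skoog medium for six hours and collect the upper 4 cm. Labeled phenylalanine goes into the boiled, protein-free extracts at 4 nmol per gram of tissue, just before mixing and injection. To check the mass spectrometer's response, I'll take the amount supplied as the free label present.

You are equating everything delivered with one pool, which exaggerates that pool whenever something else shares the total. An antibody used for DNA:RNA hybrids, for instance, overreports them because double-stranded RNA adds to its signal.

For your figure to be inflated that way, the label needs somewhere else to go. It has that when fed through a living stem. The lignifying base probably captures it, consumption apparently rises with feeding, and free label ends up 20 to 30 times lower above the first 2 cm.

Your label, however, first meets the sample after the tissue and enzymes are gone. It passes no stem base, and nothing can turn it into lignin. Go ahead, and use 4 nmol per gram as the free labeled concentration.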